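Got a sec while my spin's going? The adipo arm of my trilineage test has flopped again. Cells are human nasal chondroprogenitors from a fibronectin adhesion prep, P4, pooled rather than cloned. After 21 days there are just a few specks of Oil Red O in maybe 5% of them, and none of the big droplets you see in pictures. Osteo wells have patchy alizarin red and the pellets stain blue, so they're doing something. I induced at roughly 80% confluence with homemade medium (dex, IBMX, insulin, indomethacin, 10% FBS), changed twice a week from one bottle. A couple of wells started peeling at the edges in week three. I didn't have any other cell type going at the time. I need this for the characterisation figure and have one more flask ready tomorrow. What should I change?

My bet is that the cells are just weakly adipogenic, as nasal cartilage cells often are, but ageing medium could contribute.

1. Add 1 µM rosiglitazone, your best chance of bigger droplets.
2. Make medium fresh weekly with 1 µM dex, 0.5 mM IBMX, 10 µg/ml insulin and 100 µM indomethacin, checking for crystals.
3. Plate densely tomorrow and induce two days after confluence.
4. Coat with fibronectin and feed gently to limit peeling, fixing early if edges lift.
5. Run uninduced wells and borrow MSCs or 3T3-L1s. If those fail too, suspect the medium or stain and try a commercial kit.

Freeze spare cells and save wells for FABP4 and PPARG qPCR. If only the positive control makes big droplets, report limited adipogenesis, which is a legitimate characterisation result. I'd label them "fibronectin-adherent cells", since about half a septal digest can stick and pools may be barely enriched. That varies between labs, so check against unsorted and unattached cells when you can.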